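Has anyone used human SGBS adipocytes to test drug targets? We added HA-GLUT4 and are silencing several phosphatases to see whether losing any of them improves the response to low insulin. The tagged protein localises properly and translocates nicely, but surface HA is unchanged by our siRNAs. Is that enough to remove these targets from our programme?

Best answer: I would first retest them in unmodified SGBS cells, because normal-looking GLUT4 reporters can miss real knockdown effects. That evidence comes from one mouse line, so check yours directly.

Validate the surface antibody LM052 using GLUT4 knockdown. Then silence about ten trafficking regulators to similar depths in both lines, measuring surface GLUT4 and transferrin receptor. Normalise to non-targeting wells and fit tagged-line responses against unmodified-line responses. Look for slopes near one without excess scatter. If the receptor passes but GLUT4 is flat, stop eliminating targets with that reporter.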